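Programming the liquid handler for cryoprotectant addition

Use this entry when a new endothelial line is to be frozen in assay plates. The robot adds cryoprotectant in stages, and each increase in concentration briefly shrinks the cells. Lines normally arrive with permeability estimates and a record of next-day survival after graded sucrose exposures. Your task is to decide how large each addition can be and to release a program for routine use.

1. Obtain matched NaCl and sucrose curves before setting any increment. The supplied record cannot show whether tolerance depends on the solute. Sucrose can be the harsher of the two for endothelial monolayers at equal nominal osmolality, while salt alone may approve conditions that are unsafe with sugar. Published experience is mixed, so check every line.

2. Use one batch of isotonic HEPES-buffered saline with calcium and magnesium, so that the background is constant. Make eight evenly spaced levels per solute, from 500 to 4000 mOsm/kg.

3. Weigh additions per kilogram of water. Allow m(1 + 0.095m) Osm/kg for sucrose and 1.85m to 2.0m for NaCl, where m is molality. Assuming ideal sucrose makes the highest level nearly a third too strong.

4. Check solutions on the osmometer, because a mismatch can mimic a solute effect. For stock dilutions, first estimate the result by averaging the component osmolalities, weighted by the mass of water each supplies.

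5. Record resazurin signals, apply both series to one plate for 15 minutes, restore isotonic buffer, and culture for 24 hours before recording again. Express each second-to-first ratio relative to isotonic wells washed the same way. This corrects for seeding and routine handling losses.

6. Fit these yields to Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM as the excess over isotonic and A, B and C free. Keep the solutes separate, since pooling hides disagreement.

7. Investigate any gap by repeating the osmometry and inspecting attachment. Stripping by viscous washes and salt entry into cells are both unproven explanations, so record neither as fact.

8. Choose a level before the worse curve drops noticeably, so that both solutes support it. Divide isotonic osmolality by this level, and use the permeabilities to size additions that keep relative osmotically active volume above that fraction.

9. Run the entire program on cells before release. Assess swelling and cryoprotectant toxicity separately, because these curves cover neither.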